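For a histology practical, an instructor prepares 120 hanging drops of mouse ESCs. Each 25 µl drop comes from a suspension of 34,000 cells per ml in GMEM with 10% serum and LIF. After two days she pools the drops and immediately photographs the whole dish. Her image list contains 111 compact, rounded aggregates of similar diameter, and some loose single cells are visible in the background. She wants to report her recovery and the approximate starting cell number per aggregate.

Question 1. How many aggregates should she have expected before pooling, and what determines that expectation?

Answer. She should have expected about 120. The number formed is the number of drops multiplied by the mean aggregates per drop, and that mean depends on the medium and vessel together. When roughly 800–1,000 mouse ESCs hang in serum-free N2B27, they typically form multiple aggregates of varying size, so the mean must be found by examining intact drops. Her suspension contains serum and LIF. Under those conditions the cells in a drop normally collect into one aggregate, and the customary value of one is appropriate.

Question 2. What are her recovery and her starting cell number per aggregate?

Answer. First, multiply 120 drops by one to obtain 120 expected aggregates. Next, divide the collected count by that expectation: 111/120 is 92.5%. Then multiply the drop volume by the concentration: 0.025 ml × 34,000 cells per ml is 850 cells. Because those cells supply a single aggregate, no further division is needed. Each aggregate began with approximately 850 cells, or slightly fewer if some failed to join. This figure describes seeding, since the cells will have divided over the two days.

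Question 3. Can she accept the near agreement between aggregates and drops, and what should she report?

Answer. Yes, she can. With N2B27 drops, a total close to the drop count could conceal heavy loss, fusion or a size filter that removed real aggregates. In her medium, it is the expected outcome, and a shortfall of nine is consistent with ordinary handling. She should exclude the loose single cells as usual, measure all 111 aggregates, and give their diameter distribution alongside the medium, drop volume, starting cell number and recovery. She has no reason to repeat the preparation or apply a correction before the practical.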